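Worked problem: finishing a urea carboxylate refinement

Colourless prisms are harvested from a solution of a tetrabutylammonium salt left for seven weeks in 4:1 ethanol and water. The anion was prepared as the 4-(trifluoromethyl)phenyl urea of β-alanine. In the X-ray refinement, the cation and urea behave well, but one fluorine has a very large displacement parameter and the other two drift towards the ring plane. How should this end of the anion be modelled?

Begin by asking whether it contains fluorine at all. Such a salt can undergo hydrolysis of CF₃ to COOH while crystallising. Six restrained partial fluorines might improve the fit while describing the wrong compound.

Delete the three fluorines, refine again and examine the residual density. An intact group leaves a tripod of peaks about 106° apart, or a ring. A carboxyl group leaves a pair about 123° apart, coplanar with their carbon and the attached ring atom.

Next, measure accurate negative electrospray masses for the mother liquor, a few washed prisms and the original solid. An anion 23.998 Da lighter than the parent supports conversion. This independent check matters because the reaction has little precedent, and poor ellipsoids alone prove nothing.

If both tests indicate carboxyl, assign two oxygens and refine them freely, expecting C–O distances near 1.21 and 1.31 Å for the acid. Find the proton, check the number of cations and report the corrected compound. If the tests support fluorine, proceed with two restrained CF₃ orientations.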